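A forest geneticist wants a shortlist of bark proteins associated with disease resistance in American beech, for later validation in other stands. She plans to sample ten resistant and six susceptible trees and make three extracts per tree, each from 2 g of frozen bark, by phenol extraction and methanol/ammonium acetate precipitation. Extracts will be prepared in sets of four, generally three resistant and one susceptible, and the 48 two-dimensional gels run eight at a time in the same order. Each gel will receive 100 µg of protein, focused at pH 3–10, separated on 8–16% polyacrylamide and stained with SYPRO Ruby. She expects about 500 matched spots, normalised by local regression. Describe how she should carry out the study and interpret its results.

Extraction batches and gel runs can shift spot intensities, but they would create a false resistance association mainly if the two classes were processed separately. Here, resistant and susceptible extracts share extraction sets and gel runs, so those shifts fall on both. Local regression removes broad intensity differences between gels, and three extracts per tree average down much of the remaining noise. Batch variation is therefore unlikely to distort the shortlist appreciably.

She should proceed with the mixed sets. With 30 resistant and 18 susceptible extracts, some will need two of each class, and each tree's extracts are best spread over different runs. After matching and normalising the spots, she should average the three log intensities for each tree and compare ten resistant trees with six susceptible trees, since the tree is the biological replicate. Testing 500 spots at P < 0.05 would give about 25 positives even without real differences, so she should control the false discovery rate. She can then rank spots by effect size and consistency across trees, and identify the best by mass spectrometry.

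This sample will chiefly detect large, consistent differences, which may be either causes of resistance or responses to disease. The design is sound for her purpose, and the identified proteins can be reported as candidates associated with resistance, ready for validation in other stands.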